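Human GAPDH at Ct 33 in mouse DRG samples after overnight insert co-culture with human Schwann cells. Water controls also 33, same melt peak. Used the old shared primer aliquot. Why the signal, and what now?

The likeliest cause is human GAPDH amplicon or DNA contaminating a reagent, probably that shared primer aliquot. With the same Ct and melt peak in water, this isn't evidence that Schwann cells crossed over.

Primer dimer is the other candidate. Compare with Schwann cell cDNA: a matching melt peak and gel band mean contamination, while a lower peak and smaller band suggest dimers, so reduce the primers to about 200 nM or redesign them.

Rerun with fresh primers, water and master mix, using filter tips on a bleached bench away from PCR products. Include water, no-RT and mouse-only DRG controls, plus water with the old primers to confirm the culprit. If only the samples and mouse-only control still amplify, check primer species specificity and remake the cDNA.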